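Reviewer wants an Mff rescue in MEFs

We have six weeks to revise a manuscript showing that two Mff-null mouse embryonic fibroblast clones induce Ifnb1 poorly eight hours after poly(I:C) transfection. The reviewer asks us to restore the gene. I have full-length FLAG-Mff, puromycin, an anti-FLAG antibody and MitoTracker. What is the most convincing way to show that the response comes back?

Best answer: Express Mff transiently, and order antibodies against total Mff and its phosphorylated AMPK site. In a puromycin-selected line, wild-type Mff can become so phosphorylated at serine 146 that Ifnb1 stays near knockout levels. FLAG and MitoTracker would miss this, because the protein is present and still drives fission.

Lipofect about 1.25 µg per six-well-plate well, matching the DNA with empty vector in parental and null controls. Keep the cells fed, and at around 24 hours transfect 1 µg/mL low-molecular-weight poly(I:C), leaving duplicate wells unstimulated. Retain your eight-hour harvest.

Show the reviewer the phospho-to-total Mff ratio beside the parental value, bracketed by two-hour treatments with 2 mM AICAR and 20 µM compound C. A convincing rescue has no large excess of phosphorylation, more Ifnb1 than the vector knockout, and punctate MAVS.

Should the reviewer insist on stable cells, use S146A, checking your isoform's numbering, alongside wild-type, S146D and vector lines. It restores signaling without normal metabolic control. The evidence behind this advice is narrow, which makes your own blot worth including.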